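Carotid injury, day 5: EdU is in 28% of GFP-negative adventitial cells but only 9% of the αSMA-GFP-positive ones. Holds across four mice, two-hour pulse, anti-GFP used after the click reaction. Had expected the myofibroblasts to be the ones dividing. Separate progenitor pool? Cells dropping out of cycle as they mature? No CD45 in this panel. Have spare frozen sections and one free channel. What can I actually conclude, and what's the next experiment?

You can conclude that at day 5, a smaller fraction of GFP-positive cells is in S phase. That doesn't establish progenitors or cell cycle exit. αSMA-GFP can trail the protein by days after injury, so your negatives may include dividing myofibroblasts, as well as leukocytes.

That lag isn't certain in carotid, so put anti-αSMA in the free channel, with CD45 on adjacent sections. Exclude medial and mural cells and recount per mouse.

- If the excess EdU is in αSMA-positive, GFP-negative cells, the reporter is missing dividing myofibroblasts. Classify by protein instead.
- If it's in CD45-positive cells, inflammation explains the gap.
- If neither, fibroblasts dividing before expressing αSMA are my best bet. Check PDGFRα, and CD31 to exclude endothelium.

To test maturation, pulse EdU on day 3 and compare harvests at two hours and day 7. A rising share of labelled cells with αSMA protein would support division followed by differentiation, with Ki67 showing whether they're still cycling. Establishing a separate progenitor pool needs lineage tracing.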